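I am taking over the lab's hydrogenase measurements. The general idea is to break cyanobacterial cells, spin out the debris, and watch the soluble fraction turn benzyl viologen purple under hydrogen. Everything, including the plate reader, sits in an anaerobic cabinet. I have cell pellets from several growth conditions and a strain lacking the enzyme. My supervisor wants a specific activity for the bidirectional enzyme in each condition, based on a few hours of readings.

What happens between the centrifuge and the plate matters most. Supernatant used directly may stop working in about half an hour, even in the cabinet. Desalting it and then adding reduced glutathione can roughly double its best rate and keep it going for hours. The column probably takes out inhibitors or traces of oxygen, and the thiol probably helps reactivate the enzyme, though neither explanation is settled.

I will do all of the following anoxically.

1. I wash a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, with 10% glycerol, apply 0.5 mL of supernatant, and collect the protein in about 2.5 mL.
2. I measure protein in the eluate and dilute to 0.5 mg/mL, including reduced glutathione at 2.5 mM. I make that stock fresh because the oxidized form lowers rates. I reserve 10 mM for samples that have met air, as it prolongs the lag.
3. I combine one volume with ten of H₂-equilibrated buffer at 30°C, for a final 1 mM benzyl viologen. That dilutes the glutathione, so I also try wells with 2.5 mM throughout.
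4. I read at 545 nm for about 200 minutes, using less protein if the signal leaves the linear range. Viologen reduced with titanium(III) citrate in the same plate provides my calibration.
5. I take blank-corrected slopes per minute for the opening half hour, the steepest half hour, and minutes 120–150. Multiplying by assay mL and dividing by (2 × absorbance per mM × mg protein) gives µmol H₂/min/mg.
6. I confirm that neither glutathione alone nor the enzyme-free strain's extract colours the dye. I also add that extract to prereduced dye, since reoxidation could flatten a trace while hydrogenase is still working.

Support for this recipe comes from one species under dilute H₂, so I will check untreated, desalted, and desalted-plus-thiol aliquots side by side. I must repeat that check if we adopt Tris, pure H₂, or activation with NADH or dithionite.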